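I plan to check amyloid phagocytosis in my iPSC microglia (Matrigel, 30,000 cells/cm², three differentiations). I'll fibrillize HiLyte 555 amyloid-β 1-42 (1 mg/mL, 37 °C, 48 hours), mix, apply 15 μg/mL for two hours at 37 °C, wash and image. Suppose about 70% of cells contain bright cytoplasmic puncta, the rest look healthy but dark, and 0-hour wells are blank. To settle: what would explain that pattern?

The telling detail is that the signal is punctate and cytoplasmic, as expected for cargo concentrated in phagosomes and lysosomes. Could the amyloid have entered passively? After 48 hours at 1 mg/mL, it will be largely fibrils and aggregates, far too large to diffuse across an intact membrane. Even residual monomer is roughly 5 kDa and carries a charged dye. Appreciable leakage would require damaged cells and would tend to give diffuse fluorescence, so it cannot reasonably explain bright puncta within two hours. The blank 0-hour wells also argue against autofluorescence or immediate sticking.

The pattern is explained by active uptake of fibrillar amyloid, with about 70% of the microglia taking up a detectable amount during the pulse. A healthy, dark 30% is ordinary, because cells differ in maturity and receptor expression, and aggregates settle unevenly, so some cells meet little cargo in that time. Record the cultures as competent for amyloid phagocytosis, and report the percentage positive and fluorescence per cell for each of the three differentiations.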